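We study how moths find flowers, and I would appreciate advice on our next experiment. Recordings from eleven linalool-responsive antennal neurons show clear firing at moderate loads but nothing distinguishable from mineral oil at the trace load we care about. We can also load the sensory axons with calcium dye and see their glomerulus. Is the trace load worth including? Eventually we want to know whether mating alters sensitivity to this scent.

Yes, include it, particularly if a slightly higher load drives spikes. Many axons viewed together can yield a measurable signal even when eleven separate neurons average to something unconvincing.

1. Check dye coverage, since only labeled axons contribute and sparse filling sacrifices the advantage.
2. Use the dose curve and the trace response's confidence interval to pick a credible firing increment, Δr.
3. Compute d′ = Δr√N/σ for N filled axons, taking σ as the standard deviation of rate over repeated puffs. A hundred axons offer at most a tenfold gain over one, with less under correlated firing or optical noise.
4. Extract a single ΔF/F trace from the glomerulus and average puffs within each moth.
5. Require responses to surpass mineral oil and increase with load. Test loads on both sides of your target, because support for this approach rests on limited fly evidence.

For mating, pair imaging with spike dose-response curves in virgin and mated animals. Altered presynaptic inhibition could change fluorescence while leaving antennal sensitivity intact.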